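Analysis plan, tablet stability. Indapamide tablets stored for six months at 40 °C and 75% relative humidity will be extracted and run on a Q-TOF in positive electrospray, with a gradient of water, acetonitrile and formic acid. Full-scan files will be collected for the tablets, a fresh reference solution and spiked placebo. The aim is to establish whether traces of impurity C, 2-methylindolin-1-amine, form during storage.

We will extract m/z 147.0917 ± 0.003, [M+H−2H]⁺, as the primary trace. This easily oxidised amine can appear mainly two hydrogens lighter, so searching only for [M+H]⁺ at 149.1073 risks a false negative. That weaker ion will provide support but will not be required near the detection limit. Because the degradant 2-methylindol-1-amine also gives 147.0917, a peak will count as impurity C only at the reference retention time. Evidence for this ion preference is limited, so we will switch if 149.1073 gives better reproducible signal-to-noise in spiked placebo.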